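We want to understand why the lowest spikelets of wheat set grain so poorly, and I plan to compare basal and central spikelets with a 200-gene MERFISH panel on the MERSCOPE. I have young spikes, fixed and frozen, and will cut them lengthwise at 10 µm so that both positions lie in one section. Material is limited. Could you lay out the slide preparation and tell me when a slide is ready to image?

Judge readiness by time spent clearing. Your sections will still be visible after days in buffer, and young wheat spikes give good MERFISH data in that state. Applying the usual transparency test would cost you usable slides from a limited stock. This schedule works:

1. Mount more sections than the comparison needs, since even replicates differ in transcript capture.
2. Before hybridizing, view autofluorescence in the DAPI channel. Photobleach in 70% ethanol for 3–8 hours in the manufacturer's device, and view again with unchanged settings.
3. Hybridize, embed in gel, and give one day at 47 °C in clearing buffer containing proteinase K.
4. Change to buffer without the enzyme for one to four days at 37 °C.
5. On imaging day, add 3 hours of photobleaching if background is still high. Apply DAPI and PolyT, and verify that nuclei are stained.

Those checks have no set pass mark, and a section that looks fine may still capture few transcripts. Run the spares as well, then select the sections for your basal and central comparison from the imaging results.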